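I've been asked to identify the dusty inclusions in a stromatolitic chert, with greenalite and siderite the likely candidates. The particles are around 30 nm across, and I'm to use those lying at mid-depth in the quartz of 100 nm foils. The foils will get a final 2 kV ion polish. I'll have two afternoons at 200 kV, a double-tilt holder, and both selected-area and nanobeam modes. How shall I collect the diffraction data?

Milling damage is what everyone will ask about, but after that polish it should extend only a few nanometres, far short of particles at mid-depth.

Burial has another consequence, though. Whenever a beam must pass through a thick crystal to sample a thin one, the thick one dominates, and successive scattering in the two creates reflections found in neither alone. I'll have about 35 nm of quartz above each particle and as much below. A nanobeam can't avoid it, and crossing out known quartz spots would leave the combination spots behind. If I keep the dose low out of habit, I may index those as mineral spacings and misname the particles.

So I'll damage the quartz on purpose. At 200–300 kV it goes amorphous faster than greenalite or siderite. That's an observation without an explanation or a dose threshold, so I'll practise on a spare grain.

After calibrating on fresh quartz and imaging textures, I'll save an initial pattern. Then I'll bathe the whole selected area at imaging intensity, tightening the beam gradually if necessary but never fully. My endpoint is a diffuse halo near 4 Å with sharp spots persisting, and I'll note flux and time for later grains. At unchanged tilt, real spots should stay where they were, whereas new ones at 2.97 and 2.53 Å would warn of breakdown to magnetite.

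Only then will I tilt and record several grains for indexing. For siderite I want 3.59, 2.79, 2.35 and 1.73 Å. For greenalite I want edge-on plates showing the 7.2 Å basal planes and the roughly 23 Å superlattice together.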